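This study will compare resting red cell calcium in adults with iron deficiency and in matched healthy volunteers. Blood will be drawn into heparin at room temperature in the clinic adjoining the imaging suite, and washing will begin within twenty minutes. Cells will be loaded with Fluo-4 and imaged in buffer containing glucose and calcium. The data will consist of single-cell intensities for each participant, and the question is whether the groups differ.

Heparinized blood reads falsely high when a day or more of warm transport leaves its cells depleted and leaky. Such journeys call for citrate-phosphate-dextrose-adenine tubes at 4°C, although reports are mixed and anyone adding a remote site should verify that handling against fresh blood. Here, processing starts within minutes, well before fuel runs low, so we will use heparin as planned. We will subtract background, take each participant's median intensity and compare the groups with participants as the unit of analysis. We will report the difference in relative fluorescence with its confidence interval.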